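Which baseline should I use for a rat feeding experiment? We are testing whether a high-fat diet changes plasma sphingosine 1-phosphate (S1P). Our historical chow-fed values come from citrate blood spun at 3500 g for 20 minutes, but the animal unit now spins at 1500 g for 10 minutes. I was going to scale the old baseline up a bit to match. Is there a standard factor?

There is no standard factor, and scaling up could create or hide a diet effect. In human citrate plasma, S1P can be lowest after about 10 minutes at 1000–2000 g. Much gentler spins leave S1P-rich platelets behind, while 20 minutes at 2000 g or more can give a small increase, possibly from erythrocytes pressed together in the pellet. Your old baseline could therefore be slightly high already. Results are inconsistent across labs, and you will need to establish whether rats behave similarly.

Divide fresh citrate blood from each of several chow-fed rats between the two protocols, and count platelets in every plasma sample. Use the unit's own centrifuge, since the same settings do not clear platelets equally everywhere. If many persist, add a 10-minute, 15,000 g spin of the separated plasma before freezing. Only after counts show removal should you anticipate lower readings from the moderate spin.

Then average the per-rat values of ln(new/old), exponentiate the average and its confidence limits, and scale your baseline by that factor. Keep citrate dilution corrections consistent throughout.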